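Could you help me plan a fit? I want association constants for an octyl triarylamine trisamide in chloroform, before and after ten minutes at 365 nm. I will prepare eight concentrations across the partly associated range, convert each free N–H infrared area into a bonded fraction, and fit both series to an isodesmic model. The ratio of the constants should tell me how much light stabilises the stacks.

First compare each illuminated solution with an equally aged dark portion at the same temperature. New absorption near 1566 cm⁻¹ and 820 nm signals photo-oxidation, which makes 1 − A/A₀ (free N–H area over its fully dissociated, neutral value) only an upper bound on bonding. Expect an apparent gain of around 20 percentage points with just a few percent of radicals. Don't subtract them: if each radical affects several neighbours, you would undercorrect badly. Fit the dark series normally, report the oxidised fractions as maxima, and withhold the stabilisation ratio while you seek independent structural evidence of assembly.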